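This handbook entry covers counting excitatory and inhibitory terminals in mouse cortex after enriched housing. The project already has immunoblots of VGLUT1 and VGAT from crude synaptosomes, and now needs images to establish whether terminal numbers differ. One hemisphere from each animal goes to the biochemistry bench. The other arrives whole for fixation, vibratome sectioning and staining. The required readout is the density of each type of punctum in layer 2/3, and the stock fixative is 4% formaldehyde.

Use the stock formaldehyde. It causes trouble in terminal counting when synaptosomes are fixed as a suspension, where separate particles can meet and become joined. The hemisphere used for imaging is fixed whole, with every terminal held in the surrounding tissue, so the standard histology procedure applies.

1. Immerse the hemisphere promptly in 4% formaldehyde in phosphate buffer and leave it overnight at 4°C. Keep the duration equal across animals, because fixation time affects antibody binding.
2. Wash three times in PBS to remove free fixative, then cut 40 µm sections. Choose matching anatomical levels, since terminal density varies between areas.
3. Incubate the sections in 50 mM glycine for 30 minutes to reduce background from residual aldehyde.
4. Block for one hour in 5% normal serum with 0.3% Triton X-100. Serum limits nonspecific binding, while detergent lets antibodies enter.
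5. Apply validated VGLUT1 and VGAT antibodies overnight at 4°C. Use different host species so that the signals can be distinguished.
6. Wash three times, add cross-adsorbed fluorescent secondary antibodies for two hours, wash again, and mount. Include a section without primary antibodies to reveal background, and singly stained sections to reveal bleed-through.
7. Collect confocal stacks in layer 2/3 with constant settings and at a constant depth, because labeling often weakens toward the middle of a section.
8. Segment puncta with the same rules for every coded sample, and divide each count by the volume imaged. Coding keeps knowledge of the housing group from influencing thresholds.
9. Average the fields within each mouse and account for shared cages when comparing groups, because fields from one brain are not independent.

Expect some excitatory and inhibitory puncta to touch. Cortical tissue is densely packed, and the microscope blurs close neighbors. Such contacts call for careful segmentation and give no reason to replace the fixative.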